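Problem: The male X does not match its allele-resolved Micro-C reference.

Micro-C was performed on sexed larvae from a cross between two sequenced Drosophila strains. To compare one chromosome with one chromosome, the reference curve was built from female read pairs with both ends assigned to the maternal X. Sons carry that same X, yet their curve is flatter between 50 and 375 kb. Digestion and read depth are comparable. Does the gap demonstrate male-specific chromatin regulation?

Likely cause: The reference comes from a chromosome that was paired when it was crosslinked. Phasing discards contacts with the homolog, but the retained reads still describe the paired shape. A fibre with no partner appears to be more flexible, and modelling predicts relatively more mid- and long-range contacts without any change in chromatin state.

Remedy: Replace the phased reference with a control that can refold. Simulate two semiflexible, self-avoiding X chains with state-labelled 10 kb beads. In one condition, align them and tether about 100% of active, 75% of Polycomb and 50% of remaining beads. In the other, start them separated and untethered, with identical labels and energies. Run a few hundred fresh trajectories for each, score contacts within 160 nm, and fit log-log slopes over your experimental range. Their difference estimates the effect of pairing alone.

Check: Compare that estimate with the unphased male-female difference, state by state. Flattening that includes silent chromatin is compatible with the missing partner. The estimate depends on the model, and the flexibility has not been measured directly.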